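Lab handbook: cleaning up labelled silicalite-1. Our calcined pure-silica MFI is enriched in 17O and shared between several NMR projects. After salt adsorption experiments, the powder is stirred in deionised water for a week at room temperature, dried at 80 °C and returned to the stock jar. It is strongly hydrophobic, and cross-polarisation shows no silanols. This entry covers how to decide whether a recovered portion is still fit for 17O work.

The usual check, unchanged diffraction and 29Si spectra, misses label loss. Even hydrophobic zeolites admit enough water to break and re-form Si–O–Si bonds, swapping oxygen while preserving the structure.

1. Keep recovered powder separate, because a week's stirring may remove roughly a third of its label.
2. Dry it and compare its short-flip-angle 17O MAS intensity per milligram with never-wetted stock. The ratio measures how much label survived.
3. Use unlabelled MFI for future aqueous work, since undetectable silanols offer no protection against exchange.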